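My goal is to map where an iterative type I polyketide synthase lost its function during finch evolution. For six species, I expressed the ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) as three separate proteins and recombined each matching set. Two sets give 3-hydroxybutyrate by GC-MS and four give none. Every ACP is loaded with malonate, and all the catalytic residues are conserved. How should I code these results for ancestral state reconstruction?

Code the four negatives as unknown until you have repeated the panel with *E. coli* holo-ACP beside each native carrier. An excised ACP can be loaded perfectly well and still fail to support condensation by an active KS. Your tree could therefore map which proteins tolerate being cut apart. Longer incubations or different linkers may leave that failure untouched, whereas a naturally independent type II carrier can overcome it. This rescue is known from just one avian synthase, so check it for each species.

First, measure the holo fraction of every carrier by mass spectrometry and equalize holo concentrations. Verify acetyl priming of each KS and loading of each carrier, with a no-AT control for self-malonylation. Where needed, use Sfp, apo-ACP and the appropriate acyl-CoA to supply acetyl-ACP and malonyl-ACP directly.

Next, prepare 50 µL reactions containing 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH. The buffer is 50 mM phosphate at pH 7.5, 1 mM DTT and 10% glycerol. After three hours at room temperature, hydrolyze in 0.35 M KOH for 20 minutes at 65 °C. Acidify, extract into ethyl acetate, dry, silylate and compare with authentic 3-hydroxybutyrate by GC-MS. Require suppression when KS is omitted or cerulenin is added, and exclude host enzymes with a KS cysteine-to-alanine mutant.

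Then score a KS as competent if either carrier supports product. If neither does, test the KR on both acetoacetyl-ACPs, consider a tethered ACP construct, and assay the intact enzyme, since the KS fragment may be defective only in isolation. Leave unresolved species as missing data.

Finally, name the character "capable of condensation." This assay establishes neither the native rate nor the final product in the bird.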